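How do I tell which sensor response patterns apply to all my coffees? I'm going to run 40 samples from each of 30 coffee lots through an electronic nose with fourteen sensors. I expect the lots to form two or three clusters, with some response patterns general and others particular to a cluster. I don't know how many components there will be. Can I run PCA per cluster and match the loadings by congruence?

That tends to hide sharing. Under moderate noise, identical underlying components miss the customary .95 about half the time, even when rotated for maximal congruence.

Use common and cluster-specific simultaneous component analysis. Standardize within lots, then fit them all together, forcing some loadings to be equal everywhere and letting s components vary by cluster. Keep the best of 25 random starts plus the all-specific partition.

Your weak point is the unknown total. Choose it and the cluster count by a scree test on models sharing nothing, but expect the correct shared count only about half the time, against nearly nine in ten with a known total. Scree tests often overlook weak components, so try the runner-up too.

For each total, calculate explained variance R(s) from s = 1 upward and maximize [R(s)−R(s−1)]/[R(s+1)−R(s)]. Those success rates come from simulated data, and the ratio cannot choose the extremes, so inspect your own curve, including s = 0.

Go with the more interpretable total and the split where fit plateaus, noting that lookalike patterns sometimes get counted as shared.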